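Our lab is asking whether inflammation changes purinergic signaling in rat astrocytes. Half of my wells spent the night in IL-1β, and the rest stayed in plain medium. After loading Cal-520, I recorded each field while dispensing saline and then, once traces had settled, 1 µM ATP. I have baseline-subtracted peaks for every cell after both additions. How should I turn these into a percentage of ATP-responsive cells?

Start by plotting the saline peaks for each condition. Astrocytes can respond to fluid movement, and IL-1β might change how readily they do so. Real transients in the saline window would push a conventional mean + 3 SD threshold up among the ATP responses, making inflamed cultures look falsely quiet.

To prevent this, pool saline peaks from the untreated wells and choose one upper limit, C, above their noise but below unmistakable ATP responses. Settle on it before comparing conditions, and keep acquisition settings constant.

For each well, calculate the saline mean + 3 SD across all cells, and use either that number or C, whichever is smaller. Cells with ATP peaks above this threshold are responders. Alongside that percentage, give the percentage with saline peaks above C, which captures sensitivity to dispensing.

Some ATP-positive cells may be reacting to flow, so also compare the saline-negative subset, acknowledging its selection bias, and test a purinergic antagonist. This rule is borrowed from neuronal cultures. Verify that your noise and signals separate clearly, and that shifting C modestly preserves the answer.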